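Dear colleague,

A dose series of the drug atirmociclib is meant to show how inhibiting the enzyme CDK4 shuts down cell division. Division proteins duly decline, but some return at high doses, probably because kindred enzymes are hit and cells stall where those proteins are plentiful.

Neuroscientists meet a similar surprise when they block N-type calcium channels and see more calcium enter a dendrite. Those channels switch on potassium channels that end the electrical spike, so the block prolongs it. In each case an additional effect opposes the expected one, which brings me to your plan.

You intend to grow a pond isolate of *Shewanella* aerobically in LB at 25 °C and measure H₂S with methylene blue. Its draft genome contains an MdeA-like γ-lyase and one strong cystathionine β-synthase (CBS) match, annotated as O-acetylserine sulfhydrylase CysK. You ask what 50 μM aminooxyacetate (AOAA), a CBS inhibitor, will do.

Your measurement also balances opposing activities, and disabling the one that holds a signal down makes it climb. CysK spends sulfide on making cysteine, so it is a brake, like the potassium channels. As with the kindred enzymes, though, the drug probably reaches it directly, through a shared cofactor. I suspect H₂S will rise, which you could mistake for stimulated production.

In *S. oneidensis*, that dose raises H₂S even in rich medium, most likely by blocking consumption, since deleting cysK raises it too. Your isolate needs its own test. Leave room above the control in your standard curve, normalize to density, and compare treatment with a cysK deletion and complemented strain. If CysK is the target, AOAA should make little further difference once the gene is gone.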